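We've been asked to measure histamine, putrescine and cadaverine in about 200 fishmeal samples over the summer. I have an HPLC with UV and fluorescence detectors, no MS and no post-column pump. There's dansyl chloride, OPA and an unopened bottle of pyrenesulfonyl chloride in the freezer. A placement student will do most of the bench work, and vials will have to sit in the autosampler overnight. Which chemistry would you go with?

I'd use dansyl chloride, because it is well established for fish and its derivatives survive overnight. OPA derivatives fade too quickly unless your autosampler can prepare each just before injection. Pyrenesulfonyl chloride needs more development, partly because it can give three histamine peaks to identify and sum.

1. Extract 2 g twice with 20 mL of 0.4 M perchloric acid, adding 1,7-diaminoheptane as internal standard.
2. Bring 1 mL to about pH 10 with NaOH and bicarbonate, add 2 mL of fresh dansyl chloride (10 mg/mL in acetone), and heat at 40 °C for 45 minutes.
3. Quench with ammonia and filter into amber vials.
4. Run a 50 to 90% acetonitrile gradient on C18, reading at 254 nm because dansyl histamine fluoresces poorly.

Have the student demonstrate spike recovery first, then include a check standard every ten injections.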